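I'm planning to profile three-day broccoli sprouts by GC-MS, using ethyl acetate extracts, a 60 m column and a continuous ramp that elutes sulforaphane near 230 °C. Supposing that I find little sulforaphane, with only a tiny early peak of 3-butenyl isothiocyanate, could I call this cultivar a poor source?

That inference assumes that an energetic step leaves your molecule intact. Such steps can drive unplanned reactions that the obvious check overlooks. Restoring copper and zinc to the enzyme SOD1, for instance, can oxidise its cysteines while its activity looks perfect.

Your hot column can likewise turn sulforaphane into 3-butenyl isothiocyanate, making a rich cultivar look poor. The tiny early peak is no reassurance, because it reports only product present at the start of the separation.

Breakdown inside the column appears as a broad hump just before sulforaphane, so trace m/z 113 across a pure standard's whole run. Use a 225 °C inlet at 20:1 split, keep the transfer line hot, and hold the oven at 150 °C until sulforaphane is out. Judge the cultivar only once the hump is gone and you have checked that your preparation converts its glucoraphanin efficiently to sulforaphane.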